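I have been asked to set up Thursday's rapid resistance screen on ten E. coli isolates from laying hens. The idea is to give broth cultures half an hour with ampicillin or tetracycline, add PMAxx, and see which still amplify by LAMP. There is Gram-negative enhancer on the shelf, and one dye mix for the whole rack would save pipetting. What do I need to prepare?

I should make two mixes, with plain PMAxx for ampicillin and PMAxx plus enhancer, at 1× final, for tetracycline. A single mix risks spoiling half my rack. With enhancer, ampicillin-resistant cells can lose their signal and pass for susceptible. Without it, tetracycline-susceptible cells can keep amplifying and pass for resistant.

My live and heat-killed tubes won't warn me, because they never see either drug. I will therefore put known resistant and susceptible strains through both exposures in every run, and log the hen isolates' calls as presumptive once those controls read correctly.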